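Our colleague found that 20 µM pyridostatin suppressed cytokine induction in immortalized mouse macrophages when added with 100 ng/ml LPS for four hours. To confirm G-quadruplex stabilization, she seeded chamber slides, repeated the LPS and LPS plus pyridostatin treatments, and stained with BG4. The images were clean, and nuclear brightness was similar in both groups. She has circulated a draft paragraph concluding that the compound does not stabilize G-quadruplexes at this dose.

These slides cannot support that conclusion, because every well contained LPS. In macrophages, LPS delivered alongside or ahead of pyridostatin can remove essentially all of the added BG4 signal. Co-treatment can still suppress cytokines, so her two observations are compatible with an active ligand. What she lacks is pyridostatin by itself, compared with vehicle.

I recommend repeating the work as follows.

1. Verify viability at 20 µM with LPS in the medium. Tolerance of the compound alone can overstate the usable dose.
2. Treat unstimulated cells of the same line with vehicle or 20 µM pyridostatin for four hours. This is the essential change, and this pair should decide the conclusion.
3. Stain and image both groups identically, and record BG4 intensity for each nucleus.
4. Perform three independent experiments, calculating treated mean divided by vehicle mean within each. Ratios that consistently exceed one support stabilization.
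5. If chambers are free, run her original two conditions alongside to see directly whether LPS removes the increase.
6. If she needs raised signal in activated cells, apply pyridostatin four hours before LPS, since an established increase can survive stimulation. Include a matched vehicle pretreatment and remeasure cytokines on that schedule. Check DNA damage, for example with γH2A.X, because total exposure will now exceed four hours.

Changing the readout is unlikely to rescue the original design. The loss can also affect flow cytometry and antibody-independent pull-downs, so competition with the antibody is probably not the full explanation. Its cause remains unknown, and the evidence covers only one line, ligand and stimulus, which makes step 5 worthwhile.

If the new comparison is positive, she can write that pyridostatin stabilizes G-quadruplexes in these cells at the functional dose. She should not claim that they remain elevated during co-treatment or that they explain the cytokine suppression.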